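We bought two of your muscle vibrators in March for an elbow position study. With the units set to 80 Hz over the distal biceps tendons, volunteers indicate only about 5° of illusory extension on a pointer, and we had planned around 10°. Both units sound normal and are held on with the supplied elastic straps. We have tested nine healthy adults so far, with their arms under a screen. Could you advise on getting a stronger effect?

The best first step is to get the arm completely relaxed, since biceps contraction weakens the illusion. Support the forearm in a padded splint, with the elbow about 45–60° short of straight to lengthen the muscle. Feel the biceps or check EMG during vibration, and resettle the arm if it tightens.

Next, check placement and pressure. Find the tendon at the elbow crease during gentle resisted flexion, then move the vibrator in small steps until the relaxed volunteer reports the clearest movement. Mark that spot and fasten the strap snugly, repositioning if the hand tingles.

Timing also matters, because the displacement builds gradually. Try 20–30 seconds with eyes closed, take the reading while vibration continues, and rest for a minute between trials, or longer if the baseline hasn't recovered. A brief biceps contraction with the elbow flexed, followed by passive extension to the test angle, removes slack from the spindles. Use the same routine before control trials.

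If you run both units together with the forearms parallel, try vibrating only the judged arm, or rotating the other forearm outward by about 90°. The brain seems to compare signals from aligned arms, so vibrating both can trim the illusion by roughly a fifth, which would explain only part of your shortfall.

Try these changes one at a time in two or three previous volunteers, comparing both units on the same arm. If one is consistently weaker, send us its frequency and amplitude under load, if you can measure them, since sound is a poor guide. Otherwise, 5° is a plausible result, as people vary widely. You could screen for strong responders, reporting that selection, or size the study for the smaller effect.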